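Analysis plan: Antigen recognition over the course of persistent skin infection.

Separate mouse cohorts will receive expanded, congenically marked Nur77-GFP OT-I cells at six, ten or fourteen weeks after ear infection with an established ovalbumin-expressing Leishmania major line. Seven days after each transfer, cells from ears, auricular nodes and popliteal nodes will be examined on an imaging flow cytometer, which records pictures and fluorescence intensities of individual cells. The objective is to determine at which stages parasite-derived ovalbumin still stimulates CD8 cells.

Primary endpoint: Division will determine the result. Donors will receive CellTrace Violet immediately before transfer, and every cohort will include mice infected concurrently with the parental line to account for bystander proliferation.

Scoring: Focused single-cell images will be classified as donors by congenic staining. Unlabelled host CD8 cells will define full dilution. Each sample's score will be the percentage of its donors within that range.

Inference: At each stage and node site, the parental mean will be subtracted from the ovalbumin mean, with independent experiments treated as blocks. A reproducible excess will count as antigen-dependent stimulation. Antigen-dependent accumulation of dye-negative donors in ears will provide a check.

Reporter: GFP will be secondary, because expanded cells can have equal day-seven signals with and without antigen during chronic infection, and imaging cannot recover a difference that the cells lack. This has been shown only for Toxoplasma, so we will test whether GFP distinguishes our two lines.

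Location: Popliteal nodes will be test samples, since distant nodes can be positive despite minimal parasite DNA. Dilution alone will not establish where cells divided.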